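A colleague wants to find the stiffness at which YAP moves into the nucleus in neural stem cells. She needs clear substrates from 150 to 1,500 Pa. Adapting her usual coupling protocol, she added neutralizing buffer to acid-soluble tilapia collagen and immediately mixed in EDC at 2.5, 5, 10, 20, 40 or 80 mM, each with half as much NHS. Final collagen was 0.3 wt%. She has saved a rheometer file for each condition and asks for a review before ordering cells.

A doubling series with half as much NHS as EDC is the standard first attempt, but at that ratio the stiffness of these gels does not follow dose linearly. Unevenly spaced substrates could leave a gap just where YAP responds. Her three lowest doses are also likely to be wasted, and neutralization promotes fibrils that cloud the gel. I recommend recasting as follows.

1. Reduce the NHS:EDC molar ratio to 0.1 throughout. This is the most important change, because stiffness then rises steadily toward a plateau. Do not drop NHS entirely, or the gels will be two to three times softer.
2. Choose final EDC concentrations of 22, 37, 53, 77 and 100 mM, aiming at roughly 150, 500, 800, 1,150 and 1,500 Pa. At this ratio, 10 mM cannot make a stable gel.
3. Keep the collagen in dilute HCl at pH 3 and omit the neutralizing buffer. Prepare the crosslinkers in water with NaCl, matching salt across conditions.
4. Cool both solutions on ice, combine, and shake about 20 times. Centrifuge at 1,000 rpm and 4 °C for one minute, then put the tube back on ice.
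5. Promptly dispense 2 mL into each 35 mm dish. Let the gels set overnight at 25 °C, and wash six times in PBS for 40 minutes each.
6. Include calibration gels at 22, 50 and 100 mM. After 24 hours, measure them between parallel plates at 37 °C. Interpolate only between neighboring points, as the curve is shallower above 50 mM. The starting doses rest on one laboratory's collagen, so her calibration takes priority.
7. Accept gels that are transparent and about 1.5 mm thick, with storage modulus above loss modulus throughout a frequency sweep. Thinning or erratic readings suggest insufficient crosslinker.
8. Coat with vitronectin, seed on top, and plot nuclear YAP against measured modulus.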